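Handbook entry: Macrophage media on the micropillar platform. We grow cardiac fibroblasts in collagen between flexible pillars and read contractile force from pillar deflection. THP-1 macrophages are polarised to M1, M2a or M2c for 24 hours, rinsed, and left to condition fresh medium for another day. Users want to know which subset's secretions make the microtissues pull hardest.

1. Save the 0–24 hour medium. M1 cells release TNF-α, IL-1β and IL-18 early, so rinsing discards them and can make the subsets look alike.
2. Measure its cytokines in at least three batches to obtain representative doses.
3. Rebuild each subset's mixture from recombinant proteins without polarising agents, because LPS/IFN-γ itself alters contraction.
4. Add the agents, preincubated without cells for 24 hours, to a portion. Its effect on force should match the saved medium's. Otherwise, suspect missing factors or wrong doses.
5. Once they match, compare the agent-free mixtures to estimate the secreted factors' effect.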